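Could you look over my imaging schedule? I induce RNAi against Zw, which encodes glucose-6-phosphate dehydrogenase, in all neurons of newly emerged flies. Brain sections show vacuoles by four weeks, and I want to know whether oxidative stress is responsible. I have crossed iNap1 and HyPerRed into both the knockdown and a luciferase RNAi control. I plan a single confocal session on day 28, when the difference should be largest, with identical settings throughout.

Day 28 may leave you nothing to measure. Weeks of knockdown can darken both sensors while controls fade less, which would make stressed brains look low in peroxide. This is sparsely documented and its timing is unknown, so find your own usable window.

Image every genotype on days 5, 12, 20 and 28 beside sensorless brains. Be suspicious if both sensors dim together.

Above all, prove responsiveness each time. In permeabilized brains, start with 100 µM cumene hydroperoxide and then 40 µM NADPH for iNap1, or 600 µM peroxide and then 10 mM pyruvate for HyPerRed. Keep an age only if all genotypes are visible and respond, and list dark brains per genotype as unmeasurable. Check pH too, and whether resting iNap1 is already at its ceiling.

Build your late comparison on fixed siblings. Divide 4-hydroxynonenal staining by N-cadherin staining in one defined region to measure lipid damage without a sensor.

To connect oxidation with the vacuoles, test whether food containing 0.36 mM ascorbate and 0.46 mM α-tocopherol reduces them.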